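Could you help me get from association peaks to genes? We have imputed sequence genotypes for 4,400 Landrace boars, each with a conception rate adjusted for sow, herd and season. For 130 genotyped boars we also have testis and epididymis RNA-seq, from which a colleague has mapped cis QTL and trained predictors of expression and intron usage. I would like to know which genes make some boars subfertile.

Check inheritance first, because fertility alleles within a breed may harm only homozygotes. Additive coding retains only about a third of the chi-square signal from a fully recessive allele at frequency 0.2.

Fit a mixed model with a genomic relationship matrix under codings 0/1/2, 1/0/0 and 0/0/1, requiring minor allele and tested homozygote frequencies above 0.5%. Keep each variant's better recessive result, reversing the sign for 1/0/0.

Where recessive peaks are stronger, give those statistics, unthresholded, to both S-PrediXcan and coloc.abf. This is the choice that matters most. Your colleague's dosage predictors remain usable, since an allele can shift splicing with each copy yet reduce conception only with two. Keep additive statistics for loci they fit better.

Test expression and splicing in both tissues, with separate Bonferroni corrections for genes and intron clusters. Around peaks with P < 5×10⁻⁸, retain significant genes with PP.H4 above 0.8. Confirm that conditioning on the best colocalized variant removes the peak, and plot both phenotypes by genotype. Gene P values are approximate and their calibration is untested, so check for inflation away from peaks.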